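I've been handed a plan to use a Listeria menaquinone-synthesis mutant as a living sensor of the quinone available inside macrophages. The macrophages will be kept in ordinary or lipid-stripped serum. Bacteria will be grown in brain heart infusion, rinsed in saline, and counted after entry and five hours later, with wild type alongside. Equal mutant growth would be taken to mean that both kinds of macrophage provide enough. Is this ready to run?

The plan controls what the sensor meets, but ignores what state it arrives in. Living things can go on reflecting earlier nourishment well into an assay. Fat from a fasted rat fails to show a hormone response seen in fat from a fed one, even in identical dishes, probably because a signalling protein has run low.

My bacteria would have the opposite problem. Broth-grown mutants multiply normally in macrophages for hours, probably on menaquinone that no rinse removes. I could get equal growth in both sera and credit the host with something the broth provided.

So it isn't ready. Even a mutant that looks deficient in broth needs depleting before its growth can say anything about supply. I'll titrate menaquinone in defined medium around 25 ng/ml, looking for reduced overnight yield with good viability, and prepare both strains at that level and at an ample one. In each serum, I'll test every inoculum with and without add-back. If the depleted mutant stalls, restoring menaquinone should revive it. If that fails, I'll check for starvation damage or poor delivery before blaming the macrophages.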